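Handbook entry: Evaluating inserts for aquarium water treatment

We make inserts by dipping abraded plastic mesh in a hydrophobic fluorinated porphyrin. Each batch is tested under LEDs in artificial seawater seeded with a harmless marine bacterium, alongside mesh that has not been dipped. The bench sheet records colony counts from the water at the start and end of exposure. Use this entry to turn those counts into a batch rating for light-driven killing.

1. Test dipped and undipped mesh, each lit and dark, in at least triplicate. Dipping replaces the surface that bacteria meet, so each mesh needs its own baseline.
2. Match abrasion, packing, aeration, temperature and timing, since these also affect counts.
3. Convert counts to L = log10(start / end), so that independent losses add.
4. Rate the batch as [L(dipped, lit) − L(dipped, dark)] − [L(undipped, lit) − L(undipped, dark)]. The second bracket removes damage from the lamp itself.
5. Never deduct the undipped loss outright. Although water-repellent plastic might seem stickier, a fluorinated coating can nearly stop the attachment seen on abraded mesh. Wrongly deducting a loss of half the cells costs the batch 0.3 log.
6. Assign essentially the entire reduction to photosensitization when dark dipped mesh removes almost nothing and the undipped runs agree. List the undipped loss separately.
7. Recheck the dark loss for new organisms or fouled mesh, because reduced adhesion has little evidence beyond one strain and coating in buffer. If the loss is substantial, recover and plate attached cells and compare total survivors.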